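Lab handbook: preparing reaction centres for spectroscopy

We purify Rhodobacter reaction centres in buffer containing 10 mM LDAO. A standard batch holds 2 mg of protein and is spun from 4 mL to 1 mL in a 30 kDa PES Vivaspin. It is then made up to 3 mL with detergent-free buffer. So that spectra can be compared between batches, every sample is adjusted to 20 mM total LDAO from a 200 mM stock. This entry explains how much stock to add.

1. Record the device, membrane material, cutoff and starting detergent concentration. These matter most, because comparing micelle mass with the cutoff does not predict retention. LDAO passes almost freely through 30 kDa PES at 0.5 mM but is mostly retained at 10 mM. Likewise, dilute DDM passes through 50 kDa PES yet accumulates over 50 kDa cellulose.

2. Choose a concentration factor, cf, for those conditions. Zero means unchanged concentration, and one means complete retention. Start with about 0.75 here. This value has little replication behind it, so step 6 checks it.

3. Calculate free detergent as final = initial × [1 + cf × (n − 1)], where n is the fold concentration. Our fourfold spin gives about 33 mM, or 33 µmol in 1 mL. Assuming that LDAO washes through would give only 10 µmol.

4. Add protein-bound detergent, because it stays behind in any device that retains the protein. It is usually below 2 g per gram of protein. A provisional 1 g per gram adds about 9 µmol, making 42 µmol.

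5. Calculate stock volume = (target concentration × mixture volume − amount present) / (stock concentration − target concentration). The denominator allows for the volume of the stock itself. Here, (60 − 42) / 180 gives 0.10 mL.

6. Before relying on this, spin buffer alone under identical conditions and assay the feed, retentate and filtrate. The amounts should balance. Replace the provisional factor with cf = (final − initial) / [(n − 1) × initial]. Repeat whenever the device or buffer changes.

7. Assay the real sample when possible, since abundant protein, lipid or fouling may increase retention. Proton NMR against 1 mM DSS works if you use a detergent signal clear of protein signals, compare integrals per proton and correct for dilution.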